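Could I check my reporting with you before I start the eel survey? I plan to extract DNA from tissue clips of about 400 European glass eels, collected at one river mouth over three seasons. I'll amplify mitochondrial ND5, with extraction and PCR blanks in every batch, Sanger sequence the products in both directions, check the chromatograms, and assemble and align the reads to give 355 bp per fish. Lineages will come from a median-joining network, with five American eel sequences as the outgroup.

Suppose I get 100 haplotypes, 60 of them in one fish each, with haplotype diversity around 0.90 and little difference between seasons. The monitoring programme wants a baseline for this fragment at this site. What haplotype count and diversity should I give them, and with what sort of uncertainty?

A Sanger trace responds to the majority base at each position among the amplified molecules. With no real variation, these fish would give essentially one sequence, perhaps with a few miscalls. The question is whether anything besides mitochondrial variation could supply 60 singletons.

Sequence error is the first candidate. The survey reads about 142,000 bases, so creating even ten false singletons would take roughly one surviving error per 14,000. Direct sequencing averages away scattered polymerase errors when template is plentiful, and checked reads in both directions remove most miscalls. A few might remain, but turning a few common haplotypes into singletons would barely move diversity. Many rare variants are also expected in a species with a historically huge breeding population.

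Nuclear copies or mixed templates could also imitate new haplotypes. However, mitochondrial copies greatly outnumber nuclear ones in tissue, and the blanks and chromatograms would expose substantial contamination or mixtures. An intact reading frame and mostly synonymous changes would add reassurance, while the outgroup would reveal any American eel mitochondria. None of this is likely to alter the baseline materially.

Incomplete sampling matters more for the count. With 60 singletons among 400 fish, the next fish has about a 15% chance of carrying an unseen haplotype. Diversity depends mainly on the common haplotypes and is much more stable.

The programme should therefore receive 100 observed haplotypes, including 60 singletons, in 400 fish for this 355 bp fragment, with haplotype diversity of 0.90. A rough 95% interval is 0.88 to 0.92, to be calculated properly from the actual frequencies. The count is a minimum for the population and might vary by roughly 10 to 15 either way in another sample of 400, so future comparisons should be rarefied to equal sample size. Pooling the similar seasons is reasonable, with seasonal values supplied alongside.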